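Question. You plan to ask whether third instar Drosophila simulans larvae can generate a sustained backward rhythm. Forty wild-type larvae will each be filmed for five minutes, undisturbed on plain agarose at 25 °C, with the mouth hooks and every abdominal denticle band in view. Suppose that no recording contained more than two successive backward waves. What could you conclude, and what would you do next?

Model answer. Confusing head with tail could hide reversals, but the visible mouth hooks rule that out.

The weakness is that a capacity is being judged from unprompted performance. Animals may be fully able to repeat a movement that they seldom begin and quickly abandon, so observation alone can underestimate them. Third instar D. melanogaster on agarose also rarely exceed two backward waves, yet can produce much longer runs. The result would therefore show only that D. simulans seldom sustains reversal in this arena. Declaring its circuitry incapable could invent a species difference.

Next, try to induce the rhythm. In D. melanogaster, a single dental floss filament left tied around the thorax evokes 3–10 backward waves per bout, with abdominal phase lags so far indistinguishable from those of the isolated nervous system. The mechanism is unknown, and transfer to D. simulans is only a reasonable suspicion. Tie both species, using D. melanogaster as the positive control, with loops that indent the body without cutting it. After 30 seconds on 0.8% agarose, film for 1–2 minutes, and look for straight bouts of at least three waves, which would establish the capacity.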